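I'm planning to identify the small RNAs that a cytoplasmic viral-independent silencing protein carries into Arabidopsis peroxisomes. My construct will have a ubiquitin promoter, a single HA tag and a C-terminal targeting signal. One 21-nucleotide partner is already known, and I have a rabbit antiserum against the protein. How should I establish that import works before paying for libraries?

You want evidence of movement into a compartment, and the obvious measurement is how much is sitting there. Those diverge whenever material also leaves or breaks down. A drug's active metabolite can actually drop inside cells, possibly because it is exported, and so escape a search for increases. Your protein could be equally inconspicuous in peroxisomes, leading you to abandon a useful construct.

An HA-tagged carrier can be abundant in total extract and deliver RNA efficiently, yet give almost no peroxisomal band, even with an antiserum like yours. The evidence is slim, and tag-promoted degradation or export remains unproven.

Make a matched line without the signal, plus an untagged version for your antiserum. Purify in parallel from about 20 grams of fresh leaves each. Check marker recovery, and use a loading series to find the larger amount needed for the fusion. Order libraries when the known partner is present in all extracts but reaches peroxisomes only with targeting, across biological replicates.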